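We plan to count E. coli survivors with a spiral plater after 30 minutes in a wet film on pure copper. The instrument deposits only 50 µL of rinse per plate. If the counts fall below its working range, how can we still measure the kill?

Use a denser inoculum. Although you might expect crowding to protect E. coli, its 30-minute log reduction on wet copper shows no detectable decrease across about 10^5 to 10^9 cfu/mL. Leave your growth method and final contact time alone, as both alter killing.

Labs report differing density effects, so first run both densities together from shared replicate cultures, with inert controls, at one exposure leaving both countable. Compare log10(control count / copper count). Unless it changes beyond replicate scatter, switch to the higher density and report it.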